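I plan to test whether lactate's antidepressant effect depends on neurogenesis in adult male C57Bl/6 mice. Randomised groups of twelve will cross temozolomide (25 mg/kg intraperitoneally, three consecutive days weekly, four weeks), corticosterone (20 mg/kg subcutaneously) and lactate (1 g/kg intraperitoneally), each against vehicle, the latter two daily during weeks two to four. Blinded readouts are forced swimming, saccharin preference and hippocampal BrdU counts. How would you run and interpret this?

Your methods need ongoing neurogenesis, brain access for temozolomide and a liking for saccharin. Young adult C57Bl/6 males provide all three, and this cyclical dosing suits mice. Four weeks should deplete immature neurons, although older ones will remain.

My first concern would be that temozolomide makes animals ill, especially alongside corticosterone. To mask lactate's effect, it would have to noticeably impair drinking or movement. That is unlikely at this intermittent dose, and your temozolomide groups without lactate would reveal it. Record weight, total intake and open-field activity. The other issue is salt, since sodium lactate supplies roughly 9 mmol/kg of sodium. That could briefly alter thirst, but should matter little with a neutral solution, sodium-matched vehicle and testing about a day after dosing.

I would run all eight groups as planned. Prepare temozolomide fresh, because it hydrolyses at neutral pH. Give BrdU at a fixed time early in lactate treatment, after the second temozolomide cycle, and co-stain with doublecortin or NeuN so that you count new neurons. Test saccharin preference first and swimming last.

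The key comparison is the lactate-by-temozolomide interaction within corticosterone-treated mice. First confirm that corticosterone produces a deficit, lactate reverses it and temozolomide substantially lowers new-neuron counts. If the behavioural rescue then shrinks in otherwise healthy animals, that supports dependence on neurogenesis, with the usual qualification that temozolomide also reaches other dividing cells. If rescue persists despite strong depletion, normal neurogenesis is probably unnecessary for that behaviour.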